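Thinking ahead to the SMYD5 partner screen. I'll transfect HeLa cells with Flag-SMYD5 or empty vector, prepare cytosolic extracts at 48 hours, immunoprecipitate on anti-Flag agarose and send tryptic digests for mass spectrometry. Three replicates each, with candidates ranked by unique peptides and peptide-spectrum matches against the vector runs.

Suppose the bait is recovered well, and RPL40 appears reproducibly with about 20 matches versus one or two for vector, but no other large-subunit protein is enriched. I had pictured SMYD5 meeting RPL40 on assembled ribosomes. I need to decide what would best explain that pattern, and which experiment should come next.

An anti-Flag pull-down recovers the bait along with whatever stays attached through the washes. If SMYD5 were holding an intact 60S subunit, dozens of other large-subunit proteins should come with it, most of them larger and easier to detect than the 52-residue RPL40.

Ribosomal proteins are common contaminants, so could this just be background? Sticky ribosomes would bring down many of their proteins together, and binding to the beads would show up in the vector runs too. A reproducible enrichment of roughly tenfold or more for one small protein fits neither, so I'll treat the association as specific.

The best explanation is that SMYD5 binds RPL40 outside the ribosome, probably before its incorporation. That could be the free protein or its ubiquitin-fusion precursor, UBA52, so I'll note which RPL40-specific peptides were recovered and check the protein's size by blot. The pull-down reports stable association, so a fleeting encounter with ribosomes remains possible.

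Next I'll separate cytosolic extract on a sucrose gradient, with magnesium to preserve ribosomes, and blot the fractions for SMYD5, RPL40 and another large-subunit protein. I'll also immunoprecipitate Flag-SMYD5 from the light and ribosomal fractions. I expect most RPL40 to sediment with 60S, 80S and polysomes, but the SMYD5-bound pool to stay near the top. If so, binding and methylation assays with purified proteins will test whether free RPL40 is a direct partner and substrate.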